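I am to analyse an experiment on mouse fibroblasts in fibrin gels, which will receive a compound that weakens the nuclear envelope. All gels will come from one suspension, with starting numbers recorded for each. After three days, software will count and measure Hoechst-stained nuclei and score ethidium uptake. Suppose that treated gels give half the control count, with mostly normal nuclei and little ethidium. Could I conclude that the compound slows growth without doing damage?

Uneven seeding comes to mind first, but the starting numbers let me account for that.

What bothers me more is that a cell must keep a stainable nucleus to be examined at all. If injury removes the qualification for being measured, the measured population will always look fairly well. I remember that in fly larval tissue, cells far into death lose a stress reporter, probably through dying itself, so that only survivors appear to have responded.

My normal nuclei could be a similarly selected group. The missing half might be sitting in the fibrin unstained, and I would both overstate the growth effect and overlook the damage. That is only a suspicion for this compound. Still, a high dose of FDI-6 can leave about half of renal carcinoma cells without Hoechst-visible nuclei, for reasons not yet known, and a dead-cell dye may stay quiet.

So I couldn't draw that conclusion yet. I'll ask for 30 minutes in 2 µM calcein-AM, plus transmitted-light images, and find the bodies before looking at their DNA. If there really are half as many cells, bodies should halve too, each holding one nucleus. I'll keep any without nuclei in the table, leave their nuclear size blank, and report the undetectable and fragmented fractions with the total.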